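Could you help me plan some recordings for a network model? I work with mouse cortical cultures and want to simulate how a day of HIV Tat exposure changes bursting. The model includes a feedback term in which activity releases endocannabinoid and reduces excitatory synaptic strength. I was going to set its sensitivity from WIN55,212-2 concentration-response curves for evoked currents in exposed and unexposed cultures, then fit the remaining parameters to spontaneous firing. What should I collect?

An inhibition curve arises from a particular ligand acting on a receptor, so its parameters belong to that pair. Your feedback term represents mainly 2-AG, and WIN may be a poor substitute.

At excitatory synapses in rat hippocampal cultures, a day with at least one type of Tat leaves the WIN curve as it was. Yet about four times as much 2-AG is needed, THC does little, and depolarization-induced suppression of excitation almost vanishes. Not every lab gets the same result, and mouse cortex needs its own test. If it behaves likewise, your fit could push a receptor deficit into the parameter for endocannabinoid release.

1. Put most of your effort into 2-AG curves in exposed and unexposed sister cultures, using one stimulation rate. Try 0.05–10 µM and widen the range until both midpoints are bracketed. A lone high dose can look normal despite a shift.

2. Check for disagreement among ligands at 0.1 Hz. Compare groups using 1 µM THC and the WIN and 2-AG concentrations that are half-maximal in your controls. Pilot doses are 8 nM and 0.4 µM, respectively. Confirm any mismatch with complete curves. If all three tell the same story, WIN is not masking anything here.

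3. Should only 2-AG weaken, retest it at 0.2 µM after both groups have had 24 hours in 1 µM JZL184. If that erases the difference, adjust the model's breakdown term. Persistence argues against faster monoacylglycerol lipase activity.

4. Fit relative synaptic strength as 1 − Imax × C^n / (EC50^n + C^n) for each group, where C is applied 2-AG, Imax is maximal inhibition and n is the slope.

5. Measure inhibitory synapses separately if you model them. In the rat cultures, Tat spares depolarization-induced suppression of inhibition.

Fix the change in feedback sensitivity from the 2-AG fits before you let the release parameter vary.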